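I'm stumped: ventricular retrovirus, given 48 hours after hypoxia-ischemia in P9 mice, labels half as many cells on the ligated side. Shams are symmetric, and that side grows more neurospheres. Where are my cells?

My best bet is that they died before you injected. Retrovirus only catches cells it can reach that divide within hours, mostly progenitors, which hypoxia-ischemia kills acutely. The rare stem cells survive and expand, so spheres can rise while labeling falls. Timing may differ in your mice, so stain 48-hour sections for Ki67. If it's low, budget twice the injured tissue or pilot injecting at four to seven days.

Also consider:

1. Delivery may be unequal. Swelling can narrow the injured ventricle, while later enlargement dilutes virus, and shams control for neither. Check ventricle size and the spread of co-injected fluorescent beads. Labeling two days before injury avoids this.
2. Labeled cells may have left, especially if you count only the SVZ a week or more later. Count striatum, callosum and cortex too, using totals because that hemisphere shrinks.
3. Labeled cells may have died. Look for cleaved caspase-3 or TUNEL early, before they're cleared.

To separate these, give 50 mg/kg EdU alongside the virus and collect at two hours, two days and your usual endpoint. Low EdU counts at two hours point to depletion, while normal or raised EdU with few virus-labeled cells at two days points to delivery or very early death. Symmetric viral labeling that diverges later means migration if hemisphere totals hold, and probably death if they fall. If viral access stays uneven, fall back on EdU or Nestin-CreER tracing.

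Report fates as both counts and percentages, since with half the cells, a doubled share means an unchanged number.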